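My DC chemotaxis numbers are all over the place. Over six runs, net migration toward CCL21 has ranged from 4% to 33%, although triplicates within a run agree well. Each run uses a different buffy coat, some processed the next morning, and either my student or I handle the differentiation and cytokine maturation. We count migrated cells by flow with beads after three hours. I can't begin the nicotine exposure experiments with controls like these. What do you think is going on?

Tight triplicates point to differences between cell preparations. My best bet is donor variation amplified by overnight storage. First, sort your six runs by processing delay and operator, alongside any viability, CD83 and CCR7 data.

- Donors can differ severalfold even with perfect handling. Freeze monocytes from several, including a large reference batch to run each time.
- Overnight storage can impair monocytes and increase granulocyte contamination. Use one fixed delay, even if that means always processing the next morning, and check CD14 purity.
- Maturation may differ between you. Agree on density, timing and harvesting, and use one serum lot and single-use cytokine aliquots. If TNF-α is your only stimulus, both wash the cells two or three times and mature in GM-CSF and TNF without IL-4, since even a little carryover can lower CCR7. If migration stays low and your cocktail lacks PGE2, 1 µg/mL usually improves it, though it could mask a nicotine effect mediated by prostaglandins.
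- CCL21 or bead counts may drift between days. Thaw fresh chemokine, vortex the beads, and normalize to an input well.

The quickest test is for both of you to differentiate the same two frozen donors in parallel and assay them together. See whether the differences follow donor or operator. If neither, compare fresh and overnight halves of one buffy coat.

You don't need identical baselines to start. Pair nicotine with vehicle within each donor, plan on roughly six to eight donors initially, and set a minimum acceptable control migration beforehand.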